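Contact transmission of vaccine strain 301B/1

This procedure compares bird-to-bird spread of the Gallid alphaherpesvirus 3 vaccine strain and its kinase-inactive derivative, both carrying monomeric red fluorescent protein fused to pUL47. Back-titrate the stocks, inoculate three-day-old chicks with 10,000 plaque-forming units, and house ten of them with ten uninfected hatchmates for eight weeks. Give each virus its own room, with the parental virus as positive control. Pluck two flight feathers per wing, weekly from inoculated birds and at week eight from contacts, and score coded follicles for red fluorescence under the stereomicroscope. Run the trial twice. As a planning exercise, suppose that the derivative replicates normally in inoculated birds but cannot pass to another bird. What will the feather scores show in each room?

Let's put the timings side by side. After a dose of 10,000 plaque-forming units, we expect virus to reach the feather follicles and begin shedding in roughly one to two weeks. Contacts then inhale dander continuously and need roughly another two to three weeks to show it in their own follicles. That puts the first positive contacts around weeks three to five, leaving about three weeks of margin. For slow arrival to hide transmission, the whole sequence would have to take about twice as long as expected.

Could the tag be too faint, or fade before we look? pUL47 is an abundant tegument protein, strongly expressed in productively infected follicle epithelium, so we are looking where the signal is concentrated. Infection is patchy and can wane, so four feathers on one day may miss an individual bird. But even if we detected only half of infected contacts, the rough chance of missing all ten infected birds would be one in a thousand. The inoculated birds also show whether each virus's tag is visible, and the parental contacts test detection after natural exposure at the very same time point.

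We might also wonder about running out of feathers. Four a week for eight weeks is 32, against roughly 40 flight feathers, with plucked ones regrowing over several weeks. The supply is adequate, and the contacts remain unplucked until the end.

So we expect most or all inoculated birds in both rooms to develop red follicles, starting around weeks one to two and following similar courses, possibly with some later decline. At week eight, most of the ten contacts in the parental room should be positive, while none of the ten in the derivative room should be. That pattern should recur in the second trial, and we can read it as normal follicle infection with loss of bird-to-bird spread.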